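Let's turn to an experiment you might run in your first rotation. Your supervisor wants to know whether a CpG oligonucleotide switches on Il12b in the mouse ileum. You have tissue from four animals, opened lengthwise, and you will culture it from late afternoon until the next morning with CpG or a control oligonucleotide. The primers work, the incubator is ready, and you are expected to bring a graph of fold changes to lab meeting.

Tomorrow you will be tempted to pick out the tissue and throw away the medium. Please keep that medium. Overnight, villi come off, taking epithelium and immune cells along, and they can contain the only response you could have detected. Will your quality controls tell you that you lost them? No, because the wall still provides plenty of RNA and a respectable reference gene.

So here is what you do. Today, cut 1-cm segments and sort them into those with a Peyer's patch and those without. Within each mouse, give each type a treated and a control well. Villi from patch-bearing segments can respond more strongly, and you don't want that difference mixed up with treatment.

Tomorrow, set the plate on ice. Lift out each segment, rinse it gently in cold PBS, and save the rinse. Take up all the medium with a wide-bore tip, rinse the well, and put the medium and both rinses in one tube. Spin at around 500 × g for five minutes at four degrees. Save the supernatant for protein assays and lyse the pellet straight away. If you have to wash it, spin it down again. Then homogenize the segment in its own tube.

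Why two tubes? Imagine the villi hold a tenth of the baseline message and go up fourfold. Mixed with an unchanged wall, that looks like just 1.3-fold.

For every fraction and segment type, subtract the reference Cq from the target Cq. Subtract the control difference from the treated difference, and raise two to the negative of that number. Your n is the number of mice.

These spin settings haven't been validated, so run a pilot. Look for villi in the pellet, spin longer if fragments still float, and compare pellet RNA yield and integrity between groups, since treatment might change shedding or survival.

Finally, assay every fraction, because other compartments, including patches, may respond, and receptor staining won't tell you which. If all are flat, try earlier times and check that your CpG is active.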